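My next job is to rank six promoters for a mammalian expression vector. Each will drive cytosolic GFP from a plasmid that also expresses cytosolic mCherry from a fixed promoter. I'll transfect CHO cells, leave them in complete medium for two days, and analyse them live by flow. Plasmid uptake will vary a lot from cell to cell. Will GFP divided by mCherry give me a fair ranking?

Dividing is a problem when the change I care about affects both colours. That happens with mCherry-GFP-LC3 in MCF-7 cells starved for six hours, although labs differ on it and I would check my own line for such an assay. Here, though, both proteins are cytosolic, neither is targeted to lysosomes, and the cells are untreated. The variation they share from plasmid uptake is exactly what I want removed. I'll gate on live, single, mCherry-positive cells, calculate GFP/mCherry for each, and rank the promoters by their medians.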